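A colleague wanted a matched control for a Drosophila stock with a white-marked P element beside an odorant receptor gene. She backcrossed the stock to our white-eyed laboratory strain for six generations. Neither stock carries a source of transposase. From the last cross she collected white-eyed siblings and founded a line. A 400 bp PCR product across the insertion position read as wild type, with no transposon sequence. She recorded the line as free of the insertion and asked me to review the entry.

The entry is sound. A short read falls short when an element has been excised, because such a line can carry an indel of a few bases 1–2 kb from a clean site. It then needs the whole gene and several kilobases around the site sequenced against the parental chromosome. Her crosses, however, contained no transposase. The white-eyed flies simply inherited the laboratory strain's copy of the region, which never held the element and underwent no excision repair. Eye color and the short PCR answer her question, and she can use the line as planned.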